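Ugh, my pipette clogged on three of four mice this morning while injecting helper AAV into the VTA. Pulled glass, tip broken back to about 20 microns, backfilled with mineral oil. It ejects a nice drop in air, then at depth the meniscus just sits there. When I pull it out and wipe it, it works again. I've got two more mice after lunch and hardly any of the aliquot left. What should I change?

The tip is most likely plugging with dura or tissue on the way down, since wiping clears it. Nick the dura with a 30 gauge needle, rinse away blood and bone dust, and keep the hole wet with saline. Use a fresh pipette, bevelled if possible, or broken at an angle to about 30 microns.

Check for air too, because a bubble lets you eject in air but just compresses against tissue resistance. Refill if you see one, and make sure the plunger seal is tight. Spin the aliquot briefly and load from the top, taking just one mouse's dose plus a little spare.

Load just before insertion so virus doesn't dry in the tip. Lower slowly to 50 to 100 microns past the target, come back up to leave a pocket, wait a minute, and inject at 50 to 100 nl/min.

If the meniscus hasn't moved within 30 seconds, stop the pump and move up and down 50 microns. If that fails, withdraw and clean the tip with a wet swab. Don't keep adding pressure, or the whole load may go at once.

To save virus, test with only a few nanolitres, and expel anything left in a bad pipette onto Parafilm to reload immediately. If you're short, give one mouse a full dose.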